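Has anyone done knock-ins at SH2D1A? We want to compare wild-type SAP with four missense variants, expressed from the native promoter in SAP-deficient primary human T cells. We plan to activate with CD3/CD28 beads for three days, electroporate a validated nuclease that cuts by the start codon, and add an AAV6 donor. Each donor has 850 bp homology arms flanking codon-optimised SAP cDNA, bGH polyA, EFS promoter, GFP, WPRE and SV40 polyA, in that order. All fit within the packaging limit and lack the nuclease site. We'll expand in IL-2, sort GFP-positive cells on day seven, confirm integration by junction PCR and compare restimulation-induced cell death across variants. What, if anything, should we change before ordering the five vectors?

SH2D1A is X-linked, so cells from an affected male offer one allele to edit, and inserting at the start codon keeps the native promoter in charge. I can't vouch for a precedent, but the design looks conventional, and my first inclination is to order all five.

If every step worked and the variants still proved indistinguishable, what would explain it? Recutting is excluded because the donors lack the nuclease site. Episomal AAV can express GFP from EFS, but division dilutes it, and sorting the bright population should favour integrants. Codon optimisation could alter expression, though a shared backbone keeps the comparison fair. Expansion in IL-2 is appropriate, since it sensitises T cells to restimulation-induced death.

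What bothers me more is how much SAP the edited allele will make. The native promoter controls transcription, but this message loses its introns and its own 3′ untranslated region, which can influence export, stability and translation. The WPRE cannot compensate where it sits, because the SAP transcript ends at the bGH polyA, upstream of it. Only GFP benefits.

I could therefore get bright cells and perfect junctions with too little SAP to restore the death response. That seems a realistic risk for an intronless cDNA, and nothing in the planned readouts would reveal it before the functional assay. It matters particularly because missense changes can destabilise SAP, so a low baseline could make partly functional variants look null. Moving the WPRE should raise expression without adding length, and GFP driven by EFS should remain sortable.

I would move the WPRE to between the SAP stop codon and the bGH polyA, and order only the wild-type vector first. Before ordering the other four, I would check that sorted cells approach similarly cultured healthy T cells in both SAP protein and restimulation-induced death. I am moderately confident that the move will help, and very confident that this pilot is worth the delay.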